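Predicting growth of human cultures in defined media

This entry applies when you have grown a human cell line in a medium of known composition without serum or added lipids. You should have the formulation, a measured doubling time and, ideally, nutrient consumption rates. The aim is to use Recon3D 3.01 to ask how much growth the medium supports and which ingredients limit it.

1. Close sinks, demands and all uptake except oxygen and the formulation, retaining default secretion. Otherwise a triglyceride sink acts as an unlisted nutrient.
2. Leave that sink closed when growth drops to zero. It was concealing the absence of any synthesis route to Rtotal, Rtotal2 and Rtotal3, the stand-in acyl chains required for biomass phospholipids.
3. Create the cytosolic reaction oleoyl-CoA + palmitoyl-CoA + stearoyl-CoA + octadecadienoyl-CoA ↔ 4 Rtotal-CoA. This is the essential link from fatty acid synthesis to membranes. The ratio is assumed, so prefer measured proportions that conserve CoA.
4. Make Rtotal-CoA interconvertible with both Rtotal2-CoA and Rtotal3-CoA, because all three are needed.
5. Probe each donor with a temporary demand, as the pool requires every one. Check the octadecadienoyl isomer particularly, since linoleate must come from outside the cell.
6. Confirm that phospholipids and biomass form, then that neither ATP nor carbon is generated with uptake shut. Placeholders can conceal unbalanced chemistry.
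7. Compare growth with your doubling time, because experimental support is limited. Do not report the lipid fluxes as validated.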